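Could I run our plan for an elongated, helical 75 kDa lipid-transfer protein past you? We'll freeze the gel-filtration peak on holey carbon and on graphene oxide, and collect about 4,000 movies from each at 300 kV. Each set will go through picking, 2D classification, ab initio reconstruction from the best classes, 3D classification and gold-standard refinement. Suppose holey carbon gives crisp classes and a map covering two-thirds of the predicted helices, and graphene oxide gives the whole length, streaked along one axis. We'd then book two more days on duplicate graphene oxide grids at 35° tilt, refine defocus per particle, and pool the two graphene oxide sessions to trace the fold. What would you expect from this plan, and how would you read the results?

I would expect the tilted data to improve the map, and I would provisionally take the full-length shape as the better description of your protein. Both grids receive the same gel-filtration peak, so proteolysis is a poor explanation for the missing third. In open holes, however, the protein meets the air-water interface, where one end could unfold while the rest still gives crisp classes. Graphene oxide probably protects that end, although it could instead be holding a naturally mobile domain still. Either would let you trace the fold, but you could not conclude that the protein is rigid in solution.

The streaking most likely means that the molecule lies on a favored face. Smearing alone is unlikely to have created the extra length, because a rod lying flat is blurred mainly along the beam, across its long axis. Before paying for new views, I would ask whether you already have them. Molecules in open holes have no film to lie on, so their orientations may differ. Their map is short, but it represents only the classes you selected, and neither unfolding nor motion need affect every molecule. A complete minority could be buried in the crisp classes or discarded with the weak ones.

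I would therefore postpone tilting and search all the holey carbon picks. Use the graphene oxide averages to learn what a complete molecule looks like, set aside the dominant partial classes, and run repeated 2D classification on the remainder with more classes, so that rare forms can gather separately. If full-length classes with clear helices supply new directions, merge them with the graphene oxide particles, collecting more untilted movies in open holes if numbers are short. Trace the fold only if the streaks recede and the vulnerable third stays clear. The search may yield nothing complementary, in which case a small trial at 35° comes next.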